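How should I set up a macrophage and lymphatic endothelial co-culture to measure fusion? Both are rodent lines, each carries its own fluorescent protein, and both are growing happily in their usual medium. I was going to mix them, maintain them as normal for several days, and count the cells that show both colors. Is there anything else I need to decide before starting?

Switch to serum-free medium after one night of attachment. Normal maintenance in 10% serum nearly abolishes fusion, so healthy cultures can give you next to nothing.

Seed macrophages and endothelial cells at 1:2.5 in DMEM with 5% serum, close enough to touch. Next day, do three washes in calcium- and magnesium-free DPBS, then add low-glucose DMEM supplemented only with 10 mg/mL low-endotoxin, fatty-acid-free bovine serum albumin. Five days later, score the percentage of live, single endothelial-labeled cells showing both colors. Check them under a microscope, since engulfment can inflate that figure.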